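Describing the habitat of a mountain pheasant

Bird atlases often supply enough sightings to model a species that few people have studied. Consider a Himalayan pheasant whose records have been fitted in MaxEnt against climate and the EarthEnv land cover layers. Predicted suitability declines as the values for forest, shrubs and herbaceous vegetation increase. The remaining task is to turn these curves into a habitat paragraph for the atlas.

These curves do not yet show avoidance. EarthEnv merges several maps, so its values reflect their agreement as well as cover. Where they conflict, every class scores modestly, and birds living there seem to shun everything.

Take each pixel's highest class value as its certainty, omitting open water but including land classes outside the model. Map this beside suitability, and compare sightings with background points. If suitable sites have comparatively low certainty, report that, and claim neither avoidance nor edge habitat. Field data or independent, finer imagery must establish what grows there.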